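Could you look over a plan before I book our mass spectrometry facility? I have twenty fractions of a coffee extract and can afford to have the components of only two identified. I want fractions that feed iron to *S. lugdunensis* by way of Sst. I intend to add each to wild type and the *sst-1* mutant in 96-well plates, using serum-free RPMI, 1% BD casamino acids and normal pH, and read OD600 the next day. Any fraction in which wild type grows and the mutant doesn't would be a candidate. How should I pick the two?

Change the medium before you pick, because plain solvent could pass your test. In that recipe, wild-type *S. lugdunensis* acquires iron through Sst without any supplement, and the mutant often cannot grow. You could pay to identify an inactive fraction while overlooking an active one, whose benefit would be hidden by growth that happens anyway. Here is what I would do.

1. Set aside enough of one casamino acids lot for the setup, screen and repeats. Wash both strains and start them at the same density.

2. Prepare medium with 0.05% heat-inactivated horse serum, plus a few concentrations on either side. The serum restricts iron and removes the unaided growth, which is the most important change to your plan.

3. At each concentration, give both strains three treatments in replicate: solvent alone, excess FeCl₃ and 50 µM norepinephrine.

4. Keep the concentration at which solvent supports neither strain, iron supports both, and norepinephrine supports only wild type. Raise the serum if wild type still grows on solvent. Recovery with iron tells you that the mutant is starved and otherwise able to grow. If it stays behind even with iron, investigate another defect before going on.

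5. Screen the fractions in that medium, repeating the three controls on every plate. Coffee fractions can be colored, so include cell-free wells for each and subtract their absorbance.

6. Calculate the gain for each strain as corrected OD with the fraction minus corrected OD with solvent. A gain confined to wild type points to Sst. A similar gain in both strains suggests iron arriving by another route and doesn't answer your question.

7. Repeat the promising fractions from fresh cultures, and book the facility for the two that give the largest consistent gain in wild type with none in the mutant.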